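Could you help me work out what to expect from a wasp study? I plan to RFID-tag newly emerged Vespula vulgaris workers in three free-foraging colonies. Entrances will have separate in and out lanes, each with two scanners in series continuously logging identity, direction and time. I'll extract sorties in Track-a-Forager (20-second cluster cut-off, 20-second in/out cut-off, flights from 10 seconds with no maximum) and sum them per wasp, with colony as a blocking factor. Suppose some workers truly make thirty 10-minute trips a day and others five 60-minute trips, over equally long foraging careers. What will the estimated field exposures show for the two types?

The two types should show essentially the same field exposure, about 300 minutes, or five hours, per wasp per day. Thirty 10-minute trips and five 60-minute trips add up to the same time, so equally long careers will also give matching lifetime totals. The sixfold differences will appear in trip number and trip duration.

With no maximum flight length, it is worth considering whether separate trips could be merged into long false absences, particularly for the frequent fliers. That would require losing both a return and the following departure, which occur in separate lanes with two scanners each. As a rough illustration, if 2% of passages were independently unresolved, only about one nest stay in 2,500 would be counted as field time. At thirty trips a day, that is about once in eighty days of foraging, far too rare to shift the comparison.

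An isolated missed passage would instead lose one trip. The frequent fliers have six times as many chances of that, but each loss costs a sixth as much time, so both totals would fall by the same small percentage.

Your cut-offs also suit these trips. The 20-second settings group repeated reads and link scans into a passage through the entrance, and even the shorter trips last thirty times that long. Both types easily clear the 10-second minimum. You should recover two very different foraging rhythms with about equal time spent outside.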